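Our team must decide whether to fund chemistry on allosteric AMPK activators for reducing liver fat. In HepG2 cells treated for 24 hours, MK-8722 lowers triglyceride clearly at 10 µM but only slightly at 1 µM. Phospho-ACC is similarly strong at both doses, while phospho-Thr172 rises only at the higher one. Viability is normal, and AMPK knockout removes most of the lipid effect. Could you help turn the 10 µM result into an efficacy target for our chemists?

I would hold off, because that target may be beyond what allosteric activation can deliver. Your ACC signal has already plateaued at 1 µM, and the extra fat loss arrives together with Thr172 phosphorylation. High MK-8722 concentrations can hamper mitochondria and elevate AMP, which could explain both changes. Such stress can leave cells viable, and its AMPK-mediated effects also vanish in a knockout.

Base the target on the least drug that strongly phosphorylates ACC and raptor with little Thr172 movement. Find it using half-log steps from 0.1 to 10 µM, keeping your medium and 24-hour exposure and adding a phenformin comparator. Little is known about the window over such long treatments. Measure triglyceride and oxygen consumption in parallel.

Since bound drug can also preserve Thr172 phosphorylation, test the high-dose effect before discarding it. Compare cells carrying normal γ1 with cells carrying the AMP-insensitive R299G form. If the additional fat loss shrinks in the mutant, exclude that portion from your target and judge the investment on the smaller, direct effect.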